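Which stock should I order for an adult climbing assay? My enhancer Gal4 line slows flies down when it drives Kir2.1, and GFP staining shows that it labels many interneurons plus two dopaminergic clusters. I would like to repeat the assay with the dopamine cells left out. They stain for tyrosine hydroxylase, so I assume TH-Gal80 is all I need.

Treat TH-Gal80 as one candidate. Protection requires enough Gal80 to block your driver in each cell, and a line made from a co-expressed gene sometimes does that better. Look for lines based on DAT or Ddc too, remembering that Ddc also covers serotonin neurons. Combine each candidate with your Gal4 and UAS-mCD8-GFP, then stain adults of assay age for TH and GFP. Choose a line that removes GFP from both clusters while leaving it in your target interneurons. Success against somebody else's driver does not establish that it will suppress yours.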